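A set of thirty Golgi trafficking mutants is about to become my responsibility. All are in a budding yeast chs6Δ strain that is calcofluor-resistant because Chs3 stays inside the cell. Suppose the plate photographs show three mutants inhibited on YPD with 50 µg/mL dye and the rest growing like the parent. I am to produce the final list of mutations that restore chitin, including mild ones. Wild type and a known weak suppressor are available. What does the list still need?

These photographs arise in two steps: a mutation changes the wall, and the dye then either slows growth enough to see or doesn't. A modest rise in chitin can fall short of that threshold, so a partial suppressor can look fully resistant on this YPD plate. My twenty-seven negatives are therefore still open.

It is tempting to repeat them on YPD with 100 µg/mL. But harsher conditions can inhibit cells for other reasons, and limited evidence suggests that this dose can catch a trafficking mutant with no added chitin.

The more useful retest is synthetic complete (SC) medium with 50 µg/mL calcofluor, where hidden suppressors can show partial inhibition. Whether that reflects more chitin, the pH or dye availability is unknown.

I will make 10% of the SC's final volume 0.7 M KH2PO4, pH 7.0, to avoid dye precipitation. Since our strain and recipe may matter, I will start with wild type, the parent and the weak suppressor on YPD, buffered YPD and buffered SC at 0, 50 and 100 µg/mL. I want the lowest dose that resolves the suppressor from the parent. If YPD manages that, it stays. If only SC does, every negative gets retested on SC, with YPD and dye-free plates beside it.

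Then I will assay the hits and doubtful strains, grown to saturation in YPD. Each 35–50 mg cell sample gets 500 µL of 6% KOH and 90 minutes at 95°C. After washing, I resuspend the pellet in 100 µL of pH 6.0 McIlvaine's buffer, add 8 µL of chitinase at 7 mg/mL and leave it at 37°C for 18 hours. I measure the freed N-acetylglucosamine with dimethylaminobenzaldehyde at 570 nm and normalize to wild type.

That won't tell me where Chs3 is, but it answers my question. A mutation goes on the list when its chitin exceeds the parent's.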